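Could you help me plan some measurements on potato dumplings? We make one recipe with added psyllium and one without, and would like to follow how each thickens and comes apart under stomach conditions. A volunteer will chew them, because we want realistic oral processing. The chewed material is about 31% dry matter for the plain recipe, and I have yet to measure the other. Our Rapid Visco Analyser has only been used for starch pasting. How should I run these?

A chewed mouthful enters the cup as a cohesive lump, and it needs something stationary to break against. Otherwise the paddle can sweep it around the smooth wall, and the reading says little about the digest.

Your most important step is therefore to modify the cup. Fix three plastic strips, 1 × 1 × 50 mm, upright on the inside wall at 120° intervals. These baffles reduce the clearance from 1.9 mm to roughly 1 mm. Leave the standard paddle whole, since cutting it back probably helps the lump escape breakage. Confirm free rotation and test the attachment in warm acid.

Throw away the volunteer's first three boluses, and measure bolus dry matter for the psyllium recipe too. Divide 3.1 by each dry matter fraction to get the grams needed for about 25 ml. For your plain recipe, that is 10 g, plus 2.4 g of water to reach 25% solids. Dilute 1:1 with gastric fluid, including pepsin and the acid required for pH 3.

Pilot both recipes, because the settings are borrowed from limited work on cereals. Inspect the paddle for a clinging lump even if the trace looks calm. Change the speed or baffles if necessary, then keep them constant.

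Run randomised triplicates at 37 °C for 120 minutes, using 120 rpm unless the pilot says otherwise. Record every second from the outset. The baseline may fall over the first five minutes, then climb as components hydrate. Compare its final values, treating them as relative because baffles change the calibrated geometry.

Preserve the spikes. They probably arise when pieces larger than about 2 mm catch in the gap, so an earlier end suggests faster disintegration, although it gives no particle size or count. Finally, verify breakdown by neutralising with bicarbonate and wet-sieving the same day through meshes from about 3 mm to 0.25 mm.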